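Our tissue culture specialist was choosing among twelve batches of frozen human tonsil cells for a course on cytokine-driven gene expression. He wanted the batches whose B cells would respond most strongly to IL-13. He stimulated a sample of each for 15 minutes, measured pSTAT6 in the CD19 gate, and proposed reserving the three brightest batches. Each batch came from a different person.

Picking the brightest pSTAT6 samples is what most of us would do, yet it could leave the class with cells that induce very little. A short-tailed form of IL-13Rα1, called LOR1a, varies in abundance between people. It lets STAT6 become phosphorylated but suppresses later responses, which are what the course depends on.

Before reserving anything, he should spend one more day on the selection:

1. Purify B cells from each batch by negative selection.
2. Split them between plain medium and 20 ng/mL IL-13 for roughly 24 hours.
3. Measure the CD23-positive percentage among live CD19-positive cells.
4. Subtract the plain-medium value from the IL-13 value, and choose the largest differences.

Both wells must be harvested together, since CD23 changes in culture even without cytokine. His phosphorylation data remain useful for interpreting failures, because a batch that fails both assays may simply have thawed badly.

The supporting donor evidence is sparse, and tonsil cells may behave differently from blood cells. He should pilot several doses at 24 and 48 hours, then verify his choices with a second thaw.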